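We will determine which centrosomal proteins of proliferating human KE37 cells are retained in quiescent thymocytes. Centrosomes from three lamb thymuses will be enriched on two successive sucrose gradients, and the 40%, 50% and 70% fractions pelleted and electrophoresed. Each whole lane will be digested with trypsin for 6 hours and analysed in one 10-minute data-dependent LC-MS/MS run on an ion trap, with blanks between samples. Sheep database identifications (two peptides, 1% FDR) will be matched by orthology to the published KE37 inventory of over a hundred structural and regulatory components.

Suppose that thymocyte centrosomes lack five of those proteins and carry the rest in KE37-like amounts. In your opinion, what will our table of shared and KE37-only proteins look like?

Your table will probably show a short shared list and a long KE37-only list, with dozens of proteins, quite possibly most of the inventory, apparently missing. The five real absences will be indistinguishable among them.

The limiting step is the single 10-minute run for each whole lane. An ion trap collecting roughly five to ten fragment spectra per second gives only a few thousand in that time, and only a fraction will be identified. That supports perhaps a few hundred proteins at best under a two-peptide rule. Gradient-enriched centrosomes still contain abundant cytoskeletal, chromatin, ribosomal and other contaminating proteins, and data-dependent acquisition selects the most intense ions first. Digesting the lane as one sample also discards the separation the gel provided.

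You should find tubulins and some abundant centrosomal components, while scarce structural proteins and regulators, such as PLK4, will usually be missed even when present in KE37-like amounts. Three animals and three fractions will recover a few more, but will mostly resample the same abundant peptides. Blanks control carryover and the 1% FDR controls false identifications, but neither limits false absences.

Cut each lane into about 10 to 20 slices and run gradients of an hour or more, ideally on a high-resolution instrument. Process KE37 centrosomes alongside to establish what the workflow can detect. Report unmatched proteins as "not detected", and test candidate losses by targeted mass spectrometry or immunofluorescence with antibodies validated in sheep.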